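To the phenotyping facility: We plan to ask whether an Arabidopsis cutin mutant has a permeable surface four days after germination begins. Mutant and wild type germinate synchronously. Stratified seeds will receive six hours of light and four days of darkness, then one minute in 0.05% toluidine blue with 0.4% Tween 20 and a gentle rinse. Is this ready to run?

Reply: Unequal seedling age would be the usual concern, but your synchronous germination removes it. We also check whether a sample is standing in for an earlier stage, because changes in the interval can then be backdated by mistake. Seedlings, for instance, can leak despite having been well-sealed embryos, possibly as a result of rapid expansion. Requests about seed development therefore need dissected, full-sized immature embryos.

Your question concerns the four-day seedling itself, and that is exactly the material this assay suits. Any failure since germination is part of what you want to measure. Please go ahead as written. We will flood both genotypes in parallel, rinse, photograph them, and report the fraction and extent of staining as seedling permeability to toluidine blue.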